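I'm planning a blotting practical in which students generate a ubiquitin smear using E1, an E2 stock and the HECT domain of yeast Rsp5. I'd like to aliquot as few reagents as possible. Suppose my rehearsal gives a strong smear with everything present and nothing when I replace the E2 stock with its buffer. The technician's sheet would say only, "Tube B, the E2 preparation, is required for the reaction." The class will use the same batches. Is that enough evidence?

Yes. Your sentence says that the reaction needs the contents of tube B, and leaving out tube B tests exactly that.

People get into trouble when they use the same pair of lanes to announce that a new E2 carries ubiquitin and passes it on. Omitting the stock removes the protein's catalytic activity, its binding surface and whatever copurified with it, so the blank lane cannot say which mattered. There is limited evidence, from a truncated human HECT ligase with protozoan proteins, that even an E2 variant with no catalytic cysteine can support a smear. A transfer claim would therefore call for a thioester assay and a cysteine-to-alanine mutant.

Your sheet makes no statement about how the preparation works. Whichever property of tube B is responsible, the students need it, and they will be using the batch you tested. Purifying a mutant could not change what you put on their benches.

If the rehearsal looks as you describe, keep the sentence as written and aliquot tube B for everyone.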